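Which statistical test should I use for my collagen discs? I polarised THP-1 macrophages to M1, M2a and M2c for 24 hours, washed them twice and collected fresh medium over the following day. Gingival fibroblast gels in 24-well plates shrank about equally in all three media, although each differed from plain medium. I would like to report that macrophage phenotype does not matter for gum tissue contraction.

That conclusion could mistake your collection window for biology. M1 cells release TNF-α, IL-1β and IL-18 mainly on the first day, so your washes probably removed what sets them apart. Persistent factors such as TGF-β can still make every medium look active.

Before choosing a test, assay 0–24 and 24–48 hour media from at least three batches. Measure those four factors, IL-8, MCP-1, IL-12 and your polarising cytokines. Evidence on this timing is limited, so confirm it in your cells.

If the distinguishing cytokines fade, add recombinant factors to fresh medium at each subset's mean early concentrations. Omit the polarising agents, because LPS/IFN-γ changes compaction by itself. Run plain medium, early medium, agents alone, cocktail alone and cocktail plus agents, with matched serum. Incubate the agents without cells for 24 hours beforehand.

Cocktail plus agents should shrink the discs about as much as early medium does. If it does, run your statistics on the cocktails alone. If it does not, look for a missing factor or an incorrect active dose.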